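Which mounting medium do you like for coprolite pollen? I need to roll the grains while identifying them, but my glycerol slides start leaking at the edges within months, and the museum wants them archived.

I'd use silicone oil, at about 2,000 cSt. It stays fluid, so you can roll grains by nudging the coverslip, and it keeps for decades without the swelling you get in glycerol. A thicker grade, around 12,500 cSt, reduces drift but makes turning slower.

The residue must be completely free of water, or it will clump:

- Wash out the glycerol with water, centrifuging for three to five minutes at about 3,000 rpm between changes. Stain with safranin now if you want it.
- Dehydrate once in 95% ethanol and twice in absolute ethanol, then wash twice in tert-butanol. Keep the butanol slightly warm, as it freezes at about 25 °C.
- Transfer to a glass vial, add roughly the residue's volume of oil, and let the butanol evaporate in a fume hood overnight or longer. If clumps form, wash out the oil and dehydrate again.
- Mount a drop small enough to stop short of the coverslip edges, since sealants won't grip oily glass. Tack the corners for counting, then seal with paraffin wax or a sealant the conservator approves.

Store the slides flat, cool and dark. Deposit a labelled vial of residue in oil as well, so the museum can always make replacements, and photograph important grains because they can wander from their recorded coordinates.

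If the museum insists on solid mounts, count in oil and make a duplicate set in glycerine jelly, using residue set aside before dehydration. Those grains won't roll and may swell over time. For your existing slides, cleaning the edges and ringing with paraffin wax should buy time, though remounting from spare residue is more dependable.

Grains measure smaller in silicone oil than in glycerol, so use reference material and size criteria for the same medium, particularly when separating cereals from wild grasses. Also take any aliquot for parasite eggs or starch before acetolysis, which damages or destroys them.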